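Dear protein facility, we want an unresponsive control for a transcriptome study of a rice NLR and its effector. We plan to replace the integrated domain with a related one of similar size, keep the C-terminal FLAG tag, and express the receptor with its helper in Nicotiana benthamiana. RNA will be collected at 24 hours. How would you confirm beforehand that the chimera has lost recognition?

Your design takes away one site of interaction and leaves most of the molecule intact. Wherever something else can deliver the measured outcome, such a change looks ineffective. Bacteria with two receptors for acid, for example, can go on fleeing it until both are deleted.

If we ran our standard co-immunoprecipitation, the remainder of your NLR could cover for the missing domain as that second receptor does. You would see a band and might throw away a perfectly good control. We can't tell in advance for your receptor, but in rice NLRs an original effector can stay associated after a swap, with no measurable affinity for the purified new domain and no signalling.

Please therefore send a domain-deleted construct, with the flanking regions joined, in the same batch as wild type and chimera. We'll pull down all three together and test the purified replacement by calorimetry. Meanwhile, score cell death with the helper, including no-effector and no-helper spots. Accept the chimera if it accumulates normally and stays silent where wild type responds, even if its band persists.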